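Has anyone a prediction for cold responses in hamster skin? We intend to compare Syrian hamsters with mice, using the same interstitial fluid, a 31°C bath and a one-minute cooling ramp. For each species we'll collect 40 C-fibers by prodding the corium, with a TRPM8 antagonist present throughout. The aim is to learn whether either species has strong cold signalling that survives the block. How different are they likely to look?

Consider what it takes to answer a question of the form "does any exist?" A tiny minority is enough to make the answer yes, but a short survey will usually be filled by the majority. Two groups that differ only in that minority then come out the same. With 40 units, a type you never encounter could still account for roughly 7% of the population.

Your species may therefore both look weakly responsive, even if one keeps a small set of vigorous fibers. Mice lacking TRPM8 seem to have such a set, which prodding can miss although the fibers are mechanosensitive. Low numbers are the probable reason. The evidence is thin, and an antagonist in a hamster is some way from a deletion in a mouse, so I can't say which species would have more.

You can find out by giving each a second search, with cold as the locating stimulus. Run both searches at 33–35°C, because your bath may conceal fibers that begin firing around 32°C. With the antagonist present, glide ice just above the tissue and listen for an immediate burst that ends soon after withdrawal. Isolate the unit, rewarm it and run your ramp. Start with 100 filaments per species and report positives over filaments tested. Display the two samples separately, and let the 40 prodded units supply the percentage that respond.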